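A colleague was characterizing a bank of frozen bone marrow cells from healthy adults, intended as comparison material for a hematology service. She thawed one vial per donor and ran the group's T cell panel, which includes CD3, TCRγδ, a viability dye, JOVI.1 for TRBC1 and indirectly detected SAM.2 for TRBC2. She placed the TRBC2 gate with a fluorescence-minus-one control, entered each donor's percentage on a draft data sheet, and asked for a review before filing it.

Filed as they stand, these sheets could understate TRBC2 and present staining differences as donor differences. SAM.2 can miss anything from a few positive cells to over a third, whereas a reagent such as JX1.1 may separate them clearly. Her control locates background but cannot show positives buried in it. Rescaling to the two single-positive populations would still omit those cells.

Laboratories have had mixed results with these clones, so she should inspect her own files. She needs to plot TRBC1 against TRBC2 for live, single CD3+TCRγδ− lymphocytes. A sound stain gives two separate clusters, no more than about 3% double negatives, and a TRBC2+ percentage within a few points of the TRBC1-negative percentage.

If double negatives are plentiful, the best remedy is to restain with an antibody pair that passes. Otherwise, provided these healthy cells show two clean TRBC1 peaks, she can enter 100 × TRBC1-negative αβ cells / all αβ cells, marked as inferred. The service must not extend that shortcut to patients, whose tumors may express neither chain and whose benign cells can look misleadingly TRBC1-dim.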